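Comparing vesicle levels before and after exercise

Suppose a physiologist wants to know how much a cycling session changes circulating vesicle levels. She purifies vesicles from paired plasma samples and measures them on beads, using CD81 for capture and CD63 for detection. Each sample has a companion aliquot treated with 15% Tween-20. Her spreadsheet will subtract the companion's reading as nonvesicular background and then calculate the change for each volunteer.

That subtraction could produce negative vesicle levels and even reverse the apparent exercise effect. Tween-20 can lift the reading two- to threefold, probably because it yields more particles with both markers.

She should instead sonicate fresh, chilled aliquots for around 20 minutes without detergent. At equal input, (sonicated − blank)/(untreated − blank) should be nearly zero. Since this control is only lightly validated, she should check that signal bottoms out over 0, 5, 10, 20 and 30 minutes. Once it approaches background, she can calculate the exercise effect from the blank-subtracted untreated readings.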